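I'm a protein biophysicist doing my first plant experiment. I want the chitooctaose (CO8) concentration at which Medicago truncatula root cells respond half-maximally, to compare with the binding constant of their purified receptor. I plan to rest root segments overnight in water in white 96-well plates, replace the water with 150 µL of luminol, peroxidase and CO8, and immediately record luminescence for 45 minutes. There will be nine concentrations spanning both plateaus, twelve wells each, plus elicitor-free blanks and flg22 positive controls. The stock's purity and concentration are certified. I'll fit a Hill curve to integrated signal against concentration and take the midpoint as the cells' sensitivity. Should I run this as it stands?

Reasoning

Does the concentration you pipette equal the concentration the cells see? The certificate settles what enters the well. Blanks handle background, and flg22 tests whether the tissue and detection chemistry respond. None of these follows CO8 after addition.

So where can it go? At 1 nM, a well holds only 0.15 picomoles. Some could bind to tissue, and some could be cut. Roots make chitinases, wounding can induce them, and CO8 is a substrate. Does replacing the overnight water solve that? It removes released enzyme, but enzyme held in the cell walls remains, right where CO8 must pass to reach its receptor. The shorter products generally trigger a much weaker oxidative burst.

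Would that loss just lower the whole curve? Probably not. High doses could still saturate the response after losing much of their ligand, while low doses would fall below the effective range. You could get two clean plateaus and a midpoint shifted upward. Twelve replicates would only make that shifted value more precise. Does recording immediately protect you? It helps, but the burst takes minutes to develop, and your integral covers 45 minutes.

Could the readout distort things too? Amplification and desensitisation can separate a response midpoint from a binding constant, but those belong to the cellular sensitivity you want. Ligand loss makes the concentration axis itself wrong.

I think this is a real risk, though I cannot predict its size, so I would run one check first. Incubate CO8 near the expected midpoint with rested, rinsed segments, and without tissue, for several intervals up to 45 minutes. Measure the intact CO8 remaining by LC-MS. If it holds steady, proceed, calling the result an apparent tissue EC50. If it falls, use less tissue per volume until the midpoint stops moving, and otherwise treat it as a likely upper bound on the cells' half-maximal concentration.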